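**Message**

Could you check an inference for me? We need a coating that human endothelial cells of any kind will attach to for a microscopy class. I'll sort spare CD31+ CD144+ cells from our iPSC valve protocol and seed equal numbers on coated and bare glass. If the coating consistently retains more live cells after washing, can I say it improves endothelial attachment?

**Reply**

Whenever shared markers define a sample, I ask whether the claim is narrower than the selection, because one population can get credit for another's behavior. Your gate collects vascular cells alongside endocardial ones. A claim about endocardium would therefore need a LEPR+ CLDN5− sort, with no selection on NPR3, which valve cells lack.

But you want endothelium of any kind, and the vascular cells qualify fully. Nothing is being misnamed, and CD31 with CD144 is the standard way to get what you need. Keep your sort, and if the result comes out that way, report that the coating improves attachment of your iPSC-derived endothelial cells.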